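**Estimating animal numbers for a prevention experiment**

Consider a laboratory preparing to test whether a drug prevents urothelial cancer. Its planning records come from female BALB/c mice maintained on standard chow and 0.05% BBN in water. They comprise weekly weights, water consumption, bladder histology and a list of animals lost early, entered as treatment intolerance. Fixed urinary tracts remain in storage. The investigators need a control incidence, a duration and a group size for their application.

A calculation taken straight from these records would use far too low a cancer incidence and discard probable cancer deaths as toxicity. Under these conditions, BALB/c females mainly develop invasive carcinoma of the renal pelvis or ureter. Expect it in roughly 85–90% of evaluable animals by weeks 17–20, with bladder cancer in a fifth or fewer.

First, section both stored renal pelves and both entire ureters, however normal they look. Count positive mice as P = left-positive + right-positive − bilateral. With E mice examined and U lost unexamined, incidence is P/E, bounded by P/(E + U) and (P + U)/(E + U).

Next, make upper tract cancer the primary outcome and run the power calculation at both bounds. Schedule collection near week 17. Losses may approach a third, so arrange prompt necropsies and divide the required group size by the fraction expected to be evaluable.

Keep the same chow in every arm, because a purified diet can shift the tumor site. These expectations rest on limited evidence and need confirming in a local pilot.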